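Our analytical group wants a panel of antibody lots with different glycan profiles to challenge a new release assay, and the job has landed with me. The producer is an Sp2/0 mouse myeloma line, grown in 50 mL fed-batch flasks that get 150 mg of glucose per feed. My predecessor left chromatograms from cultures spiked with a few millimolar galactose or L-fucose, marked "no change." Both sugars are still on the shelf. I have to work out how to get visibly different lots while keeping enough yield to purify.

I should feed each sugar in place of a portion of the glucose, holding total sugar mass constant. Those old chromatograms only tell me that spikes did nothing while the cells had their whole glucose allowance. A precursor can fail that way and still shift glycans when it forms a substantial part of what is fed. Repeating the spikes with more replicates would not settle anything.

For a replaced fraction f, each feed needs 150f mg of test sugar and 150(1 − f) mg of glucose. If I make all stocks at 100 mg/mL, then 42% galactose means 0.63 mL of galactose and 0.87 mL of glucose. Control flasks get 1.5 mL of glucose stock.

My galactose series will be 10, 21, 42 and 83%, and my fucose series 8, 17, 33 and 67%. Any blends will start under roughly 85% combined. I will begin on day 4 and use the mixtures at every sugar feed thereafter.

Fucose is poor fuel, so I need residual glucose readings as well as viability and osmolality. Where glucose runs dry, I will cut f. Habitual rescue additions would leave me testing some other ratio.

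At harvest I will measure titer, galactosylation and complex afucosylation, which is total afucosylated glycans minus high mannose. That subtraction comes before scaling to controls, and it matters because fucose may reduce both classes. For each lot, I want the least replacement that makes it distinct with enough yield. Heavy fucose feeding could lose around a fifth of the product for no extra gain.

How sure am I? The approach comes from CHO work, labs have had mixed outcomes, and the ratio has not been disentangled from amount and schedule. I will therefore run companion flasks with the same additions over unreduced glucose, then confirm promising conditions with our line in a pH-controlled bioreactor, where effects could be larger.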